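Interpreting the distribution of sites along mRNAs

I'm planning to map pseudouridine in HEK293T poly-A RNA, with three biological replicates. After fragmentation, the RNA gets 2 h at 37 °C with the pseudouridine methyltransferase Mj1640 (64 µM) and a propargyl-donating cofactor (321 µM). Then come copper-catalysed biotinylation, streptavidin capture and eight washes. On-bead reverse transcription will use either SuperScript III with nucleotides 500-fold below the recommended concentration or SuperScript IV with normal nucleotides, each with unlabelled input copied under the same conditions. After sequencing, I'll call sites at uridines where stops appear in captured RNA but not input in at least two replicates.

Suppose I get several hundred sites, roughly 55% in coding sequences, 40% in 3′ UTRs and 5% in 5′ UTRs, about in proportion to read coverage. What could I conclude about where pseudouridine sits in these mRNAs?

My first concern is that false stops at ordinary uridines would also track coverage, mimicking this distribution. Could they dominate? The enzyme alkylates pseudouridine's free N1, which in uridine is bonded to ribose, so direct mislabelling should be rare. Eight washes should remove most unlabelled RNA, and matched inputs reveal intrinsic polymerase stalls, including those caused by low nucleotides. Copper damage is absent from the input, but tends to be scattered or to favour guanosine. Artefacts would have to supply a large share of my reproducible, uridine-specific calls to change the picture, which seems unlikely.

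I also expect the enzyme to favour certain local sequences and structures. That will hide individual sites, but overturning a broad regional pattern would require several-fold differences in detection between regions. Suitable contexts should be plentiful in both coding sequences and 3′ UTRs.

I would conclude that detectable pseudouridine lies mostly in coding sequences and 3′ UTRs, roughly in proportion to the RNA sampled, with no strong regional preference. The 5% in 5′ UTRs reflects their short length and low coverage, so it isn't evidence of exclusion. I would normalise to covered uridines per region, and avoid inferring modification fractions or function from these counts.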